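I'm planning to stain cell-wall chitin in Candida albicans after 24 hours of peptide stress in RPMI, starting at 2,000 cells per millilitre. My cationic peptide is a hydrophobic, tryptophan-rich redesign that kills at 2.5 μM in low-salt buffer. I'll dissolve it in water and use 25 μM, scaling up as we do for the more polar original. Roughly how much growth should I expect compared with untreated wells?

Solvent toxicity is the usual worry with hydrophobic compounds, but your stock is in water.

What catches my eye is that you changed the molecule and kept its conversion factor. A factor holds the sensitivities of the things it was made for, so it predicts that anything new will respond as they do. Polymer chemists run into this when the pH rule for simple hydrolysis promises long storage in mild acid. Dimethylaminoethyl acrylate polymers decay much sooner, probably because their amino groups create different local conditions.

Your scaling assumes that the redesign is as handicapped by salt as the original. It probably isn't, so expect almost no growth, and little to stain beyond the inoculum.

Even close relatives can diverge here, though the evidence is slight. A polar analogue can take thirty times its buffer killing concentration to inhibit in RPMI. A tryptophan-rich one can do it with no increase, probably helped by the low cell density and long exposure. Your useful dose may be less than 2.5 μM. Run a matching XTT plate with twofold steps from 0.4 to 100 μM, and use a quarter to a half of the concentration that inhibits by 90%. If you cannot run a pilot, guess 0.6 to 1.25 μM, and check growth on a parallel dilution plate before staining.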